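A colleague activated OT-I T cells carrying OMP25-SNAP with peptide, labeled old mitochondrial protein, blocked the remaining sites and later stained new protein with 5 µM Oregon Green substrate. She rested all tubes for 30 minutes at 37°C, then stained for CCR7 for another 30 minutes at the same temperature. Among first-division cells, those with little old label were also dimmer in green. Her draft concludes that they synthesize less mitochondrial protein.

The conclusion does not yet follow, because the cells spent a full hour warm between labeling and measurement. Mitophagy can lower the green signal in that time, and it does so fastest in cells with little old label. The subset she calls less synthetic is therefore the one her procedure underestimates most, however carefully the tubes were synchronized.

She should repeat the experiment without the rest and move the warm CCR7 stain to a separate aliquot. After two or three cold washes, the main sample should go on ice and be acquired immediately. Tag-negative and freshly blocked controls will show whether washing was sufficient.

Additional aliquots should receive 20 nM bafilomycin A or vehicle straight after labeling and be read after 30, 60 and 120 minutes at 37°C. Within each division and old-label gate, she can calculate S(t) as the median minus the time-matched tag-negative median, and retention as S(t)/S(0).

A deficit at time zero would be consistent with her claim, although earlier turnover also contributes. A deficit that develops later and shrinks with bafilomycin should be reported as clearance.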